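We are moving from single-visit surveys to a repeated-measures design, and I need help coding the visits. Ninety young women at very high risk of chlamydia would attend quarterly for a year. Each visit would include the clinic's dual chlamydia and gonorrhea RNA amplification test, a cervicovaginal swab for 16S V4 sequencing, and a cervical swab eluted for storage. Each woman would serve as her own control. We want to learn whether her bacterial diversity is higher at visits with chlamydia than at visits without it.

A control visit needs the same scrutiny as a control participant. In high-risk young women, V4 sequencing can pick up Chlamydia trachomatis DNA when Aptima Combo 2 reads negative. Confirmed examples are few, yet the consequence for you is direct: coding from the clinic's result alone could have you contrasting two visits that both had chlamydial DNA.

Remove visits with equivocal tests and assign taxonomy using RDP trainset 18. Wherever a test-negative visit yields chlamydial reads, preserve them through any cross-talk filtering and thaw the cervical eluate from that same date. Extract it and assay three replicate wells by chlamydial 16S rDNA qPCR. That swab never entered the sequencer, so leakage between libraries cannot explain a positive. The DNA could be left over from a cleared infection, so don't call it proof of a new, active episode.

For your within-woman model, keep unconfirmed visits negative with a discrepancy flag, keep clinic-positive visits positive even if they lack reads, and recode each confirmed visit as positive.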